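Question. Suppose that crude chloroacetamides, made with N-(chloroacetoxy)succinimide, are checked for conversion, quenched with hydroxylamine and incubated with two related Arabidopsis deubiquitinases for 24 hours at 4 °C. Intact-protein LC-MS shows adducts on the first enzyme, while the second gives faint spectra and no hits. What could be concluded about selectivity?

Model answer. Failed synthesis is the obvious worry, but conversion was checked. Less obviously, an additive from one step travels into the next, where such leftovers can depress the measurement. Small solutes in blood plasma, for instance, reduce its measured digestion by a protease, making the protein itself seem inhibitory.

Here hydroxylamine reaches both enzymes. If it weakens the second one's spectrum, missed adducts will pass for selectivity, so no conclusion is yet justified.

Hydroxylamine costs some human deubiquitinases their signal even when close homologues tolerate it. For plant enzymes this is a suspicion. Test each with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, comparing absolute signal. Rescreen a sensitive enzyme unquenched, provided that its unquenched blank stays mostly unmodified. Include reagent-only wells and reject multiple labelling. Because percentages from quenched and unquenched screens cannot establish selectivity, retest purified hits on both enzymes.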